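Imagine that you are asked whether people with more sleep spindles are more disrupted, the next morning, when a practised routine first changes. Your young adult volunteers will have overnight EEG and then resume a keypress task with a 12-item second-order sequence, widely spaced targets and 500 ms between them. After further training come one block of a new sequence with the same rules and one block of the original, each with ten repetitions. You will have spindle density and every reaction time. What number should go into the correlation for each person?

These reaction times come from people who go on adjusting while you measure them. In this kind of task, anticipatory gaze can start shifting towards the new sequence within about two or three repetitions, and back as quickly when the original returns. Perhaps knowing the rules speeds learning, or perhaps people drop their predictions and guess.

Now consider the customary score, the transfer block minus the average of its neighbours. If responses recover during transfer, it understates the initial cost. If they are still recovering in the return block, the baseline rises and the score shrinks further. How large that bias is hasn't been established. But two people with the same initial disruption could get different scores, and your spindle correlation could partly reflect how fast they adapt.

So calculate the customary score, and then do the following.

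First, plot median correct reaction time for each repetition of the last training, transfer and return blocks.

Second, in each block, subtract reaction time in the last two repetitions from that in the first two. Take the training difference away from the transfer and return differences to allow for drift.

Third, if early trials are meaningfully slower, try separate scores, remembering that they aren't validated. Initial cost is the first two transfer repetitions minus the first two of the last training block. The corrected transfer difference is adaptation, and the corrected return difference is recovery. If you use the return block as a baseline, omit repetitions until it levels off.

Fourth, check split-half reliability before making initial cost primary. Score two matched halves of the trials and correlate them across people. Short windows are noisy, which weakens correlations, and may include surprise and some adaptation.

If well-estimated curves are flat, use the customary score. If they are too noisy to judge, use it and note the possible understatement. If early trials are clearly slower, correlate spindle density with both scores and say whether your conclusion changes.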